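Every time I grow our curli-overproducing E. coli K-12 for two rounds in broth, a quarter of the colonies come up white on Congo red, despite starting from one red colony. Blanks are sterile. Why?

Most likely you're selecting curli-negative mutants. Overproduction is costly, and producers clump and stick to the glass, so nonproducers grow faster and get transferred preferentially. If overproduction depends on a plasmid, suspect plasmid loss first.

Restreak several whites beside a red control on salt-free Congo red agar for 48 to 72 hours at 26 to 28°C, and patch onto the plasmid's antibiotic, if applicable. Whites that redden suggest crowding or plate conditions. Antibiotic sensitivity means plasmid loss, so use fresh selection. Stable whites otherwise suggest mutations, often in rpoS, the csg genes or the construct.

Start each experiment from frozen stock with one short culture, keeping curli off until needed. Omit any inducer, or try salted LB at 37°C. If whites persist, repurify the red colony and refreeze.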